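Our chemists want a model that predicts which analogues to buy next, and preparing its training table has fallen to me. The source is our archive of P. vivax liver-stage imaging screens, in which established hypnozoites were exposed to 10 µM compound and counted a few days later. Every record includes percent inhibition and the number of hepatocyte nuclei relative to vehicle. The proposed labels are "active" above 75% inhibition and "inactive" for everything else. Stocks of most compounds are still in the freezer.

I need a third label, or the model may learn to avoid good chemistry. These counts reflect parasite clearance, which often stalls in poisoned hepatocytes. An analogue that works at 1 µM and harms cells at 5 µM could therefore enter my table as inactive. I will mark all records with about 20% nuclei loss or more as unresolved, whatever their inhibition, and withhold them from training. Then I will request reruns at tenfold and hundredfold lower doses. They earn an active label only through repeatable inhibition with the host cells intact.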